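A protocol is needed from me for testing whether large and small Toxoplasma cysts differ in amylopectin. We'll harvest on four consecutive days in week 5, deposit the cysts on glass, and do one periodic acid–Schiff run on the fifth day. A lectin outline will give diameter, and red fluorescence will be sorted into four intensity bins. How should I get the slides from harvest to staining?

There's a wait to cover, and my instinct is to borrow the storage method from the nearest familiar molecule. That is only sound if the two share the property the method was designed around. Similar chemistry doesn't guarantee similar solubility, and keeping a substance on the slide doesn't guarantee that it will stain well.

My familiar molecule is glycogen, which leaches into water and so is often kept in alcohol. Amylopectin granules behave like starch and don't dissolve, which removes my reason for avoiding buffer. There's also a reason to avoid methanol that I couldn't have worked out: fixing and storing cysts in it at −20 °C lowers their fluorescence. The cause and size of the loss aren't known. Broad trends persist, but my pixels would crowd into the lower bins, understating the stores and perhaps blurring a modest difference between sizes.

The protocol will therefore specify paraformaldehyde and buffer, for the stronger signal. On each harvest day, I'll fix the deposited cysts in 4% paraformaldehyde in phosphate-buffered saline (PBS), timing 30 minutes. I won't add methanol storage afterwards as insurance, because it isn't known whether the dimming arises during fixation or storage. All four batches will sit in PBS at 4 °C until the staining run.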